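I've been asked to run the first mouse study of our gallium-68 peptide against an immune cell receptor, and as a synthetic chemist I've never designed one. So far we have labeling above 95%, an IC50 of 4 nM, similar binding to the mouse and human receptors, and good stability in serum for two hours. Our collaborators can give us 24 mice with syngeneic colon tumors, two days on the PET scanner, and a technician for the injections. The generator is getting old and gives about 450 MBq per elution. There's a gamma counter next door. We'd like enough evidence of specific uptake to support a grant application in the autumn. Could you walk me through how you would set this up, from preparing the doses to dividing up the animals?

I'd build it around blocking, with gamma counting as the main evidence.

1. Confirm animal approval and tumor receptor expression, then randomize at 150 to 300 mm³.
2. Label about 5 nmol per elution, check radio-HPLC, and formulate in saline with 0.05% polysorbate. Use silanized glass or low-binding tubes and measure recovery beforehand, since ordinary glass can keep most of so little peptide. Allow four hours between elutions.
3. Inject about 0.1 nmol (2 to 4 MBq) in 100 µL intravenously. Hold mass constant, because immune receptors saturate easily.
4. On day one, compare 0.03, 0.1 and 0.5 nmol, with four mice each. The lowest may not win, since some cold peptide can occupy sites outside the tumor.
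5. On day two, give twelve the best dose, blocking six with 100-fold excess cold peptide or, better, an unrelated ligand.
6. Stagger injections, scan at 60 minutes for 15, then weigh and count tumor, blood, muscle, spleen, liver, kidneys and tail against dose standards, correcting for decay and syringe residue.

Compare tumor-to-blood ratios too, since blocking the spleen can raise circulating tracer.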